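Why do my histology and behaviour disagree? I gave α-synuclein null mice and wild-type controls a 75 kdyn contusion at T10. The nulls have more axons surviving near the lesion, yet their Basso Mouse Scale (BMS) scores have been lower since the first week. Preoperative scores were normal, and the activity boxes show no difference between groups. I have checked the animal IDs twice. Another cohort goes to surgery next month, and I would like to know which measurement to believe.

Both may be right. Snca nulls can lag by roughly two BMS points with better sparing and ordinary activity. Stepping probably leans harder on descending dopamine after injury, so circuits can survive yet receive too little drive.

You might instinctively avoid dopaminergic drugs in this line, but a direct agonist bypasses release and lets you test that explanation. On days 7 and 14, score nulls and controls, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore at 15 minutes with the same blinded raters. Compare the after-minus-before changes between genotypes, ideally against randomized vehicle groups, and record who reaches plantar stepping at BMS 4 or above. Also time movement for 10 minutes on and off drug.

Temporary improvement only in nulls, without increased activity, supports weak drive. Equal improvement suggests nonspecific facilitation, while no improvement settles nothing. The test has had little validation, and better-scoring controls may have less room to respond, so consider adding low-scoring ones. Plot recovery from undrugged scores, and let histology answer the neuroprotection question.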